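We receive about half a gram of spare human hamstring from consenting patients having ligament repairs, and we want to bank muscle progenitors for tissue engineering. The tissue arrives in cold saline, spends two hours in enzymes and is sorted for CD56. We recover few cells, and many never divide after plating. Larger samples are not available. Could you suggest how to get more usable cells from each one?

I would protect the cells during extraction. Warm digestion triggers the stress kinases p38 and JNK, so extending it to release more cells can cost you survival and growth.

1. Send the surgeon HBSS with 0.2% BSA, antibiotics, 1 µM SB202190 for p38 and 0.25 µM SP600125 for JNK.
2. Mince and digest at 37 °C with the inhibitors raised to 10 µM and 2.5 µM respectively.
3. After 20 minutes, draw off the released cells into ice-cold buffer. Digest the settled pieces in fresh solution for another 20 minutes, then pool and filter.
4. Maintain the higher doses in that cold buffer and through red cell lysis, staining, sorting and collection. Wash at the lower doses.
5. Collect live, lineage-negative cells positive for CD29, CD56 and α7-integrin. Unlike their mouse counterparts, they are CD34-negative.

The human evidence is thin and does not separate the drugs from the shorter digestion. Split your first few samples between inhibitors and DMSO alone, keeping the timing identical, and compare viability, yield per gram and early division.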